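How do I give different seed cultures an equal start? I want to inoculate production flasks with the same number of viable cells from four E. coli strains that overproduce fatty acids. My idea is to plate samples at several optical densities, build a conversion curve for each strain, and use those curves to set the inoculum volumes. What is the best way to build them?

Most people would fit optical density against next-morning colony counts, but missed colonies would make your inocula too large. By existing accounts, certain E. coli producers keep adding colonies for roughly five days, while a near relative needs two. You can't infer survival from that pace, as slower strains range from far more viable to equally poor.

Incubate antibiotic-free LB plates overnight at 37°C, then leave them at room temperature and recount until each strain's total holds steady. Fit your curves to those totals, and set the inoculum volumes from them.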